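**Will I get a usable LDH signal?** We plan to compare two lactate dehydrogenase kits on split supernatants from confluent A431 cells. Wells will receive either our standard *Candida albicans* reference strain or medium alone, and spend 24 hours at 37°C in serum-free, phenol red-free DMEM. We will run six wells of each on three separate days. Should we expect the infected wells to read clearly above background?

**Best answer:** The usual worry is background LDH from serum, but your medium contains none.

I paused longer over testing one organism in a medium meant for another. A borrowed condition can handicap whichever candidates it suits least. For example, the photocatalyst deazaflavin looks weak in the DMSO-rich solvent chosen for its rivals, because it decomposes faster there. Serum-free DMEM likewise makes most vaginal *C. albicans* isolates look harmless, since they form few of the hyphae that injure cells.

That requires a strain that filaments poorly in DMEM, however. Your only fungus is the unusually filamentous reference, which causes reproducible damage in it. Expect a signal above the uninfected wells, keep your medium, and compare the kits as planned.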